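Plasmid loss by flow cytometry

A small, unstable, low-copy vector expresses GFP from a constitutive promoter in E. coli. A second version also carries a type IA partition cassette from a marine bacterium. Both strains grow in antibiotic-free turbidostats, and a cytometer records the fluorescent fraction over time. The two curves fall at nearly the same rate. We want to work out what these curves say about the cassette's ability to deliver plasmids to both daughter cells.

Begin with a cell that divides with N plasmid copies. Under random segregation, a given daughter receives none with probability 2^(−N). Let partition multiply that probability by f, where f < 1 indicates activity. Assuming equal growth rates and constant N, retention after g generations is

R(g) = R(0) × (1 − p)^g, where p = f × 2^(−N).

The obvious comparison assumes that the cassette changes only f. However, ParB spreads from parS over kilobases and may silence replication genes, reducing the copy number to M. Then

p(cassette) / p(empty) = f × 2^(N − M).

In this simple model, losing three copies cancels an eightfold gain from partition. Silencing GFP would also make carriers look empty. Matching curves therefore cannot establish that f = 1.

To isolate f, we need M to equal N, which means confining ParB. Terminators stop transcription rather than spreading, and ParB may cross a spacer. A tightly bound protein can obstruct it, which leads to these steps.

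1. Put one symmetric, high-affinity lac operator on each side of the whole cassette, including its promoter, accessory genes and parS.
2. Keep the origin, replication genes, marker and gfp outside.
3. Put lacIq on the backbone. This step is decisive, because a vacant operator blocks nothing. With host LacI alone, a working cassette can still resemble the empty vector.
4. Exclude lac inducers, which release the repressor.
5. Confirm rapid loss of the empty vector. Then run empty and cassette vectors, with and without lacIq, in triplicate, sampling at 0, 20 and 40 generations.
6. Validate fluorescence by replica plating, compare copy numbers by qPCR, and calculate p = 1 − [R(g)/R(0)]^(1/g).

If copy numbers match in the lacIq pair, their ratio of p values estimates f. A benefit seen only with lacIq suggests masking by spreading. The blockade itself is inferred from limited retention data, so repeat these controls in each host.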